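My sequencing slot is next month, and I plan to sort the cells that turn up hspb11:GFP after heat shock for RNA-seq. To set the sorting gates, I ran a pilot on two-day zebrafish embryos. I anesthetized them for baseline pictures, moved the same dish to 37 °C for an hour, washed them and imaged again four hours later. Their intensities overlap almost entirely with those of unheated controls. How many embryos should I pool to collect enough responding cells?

Overlapping intensities like these can arise when the anesthetic from baseline imaging stays in the dish during heating. Warmth appears to raise this reporter indirectly, by driving muscle hyperactivity, and tricaine over that hour prevents the rise. Pooling more embryos would probably just collect the bright end of basal expression.

Redo the pilot before setting gates. Take baseline pictures of spare siblings so that your experimental embryos enter the incubator unanesthetized. Set up heated and unheated dishes of 20–30 embryos, plus a matching pair given about 640 μM tricaine for the hour. Verify that warming increases movement in the drug-free dish. Wait 4–5 hours, then immobilize everyone and image the trunks in the same orientation.

For each pair, divide the heated mean by the unheated mean. If only the drug-free ratio clearly exceeds one, use that condition to set gates and estimate cell yield.

This behavior is known only from imaging one reporter line. Check endogenous hspb11 by qPCR in all four conditions before assuming that transcripts follow it.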